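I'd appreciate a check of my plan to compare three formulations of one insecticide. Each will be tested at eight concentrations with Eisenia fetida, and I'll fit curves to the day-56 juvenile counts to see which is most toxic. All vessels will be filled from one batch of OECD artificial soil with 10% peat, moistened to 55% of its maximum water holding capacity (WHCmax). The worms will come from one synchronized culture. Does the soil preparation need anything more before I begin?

Your preparation is fine. A fixed percentage of WHCmax causes trouble when different soils are compared, because their pores hold that water at different suctions. A natural soil can need roughly 65–80% to offer water as readily as artificial soil does at 55%.

All your vessels contain the same artificial soil with 10% peat. The formulations therefore share one suction, and your 55% already gives about pF 1.6 (−40 hPa), at which E. fetida produces valid controls. Measuring a retention curve would add nothing useful to this comparison.

Determine WHCmax for the batch in grams of water per gram of dry soil. Multiply it by 0.55 and by the dry mass in each vessel, then subtract the water already present and that supplied with the insecticide. Add the remainder, pack the vessels alike, and weigh them regularly to replace evaporation.

Randomize their positions, feed them equally and confirm that the controls meet the usual validity criteria. Then compare the three EC50s with their confidence intervals. Go ahead at 55% as planned.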